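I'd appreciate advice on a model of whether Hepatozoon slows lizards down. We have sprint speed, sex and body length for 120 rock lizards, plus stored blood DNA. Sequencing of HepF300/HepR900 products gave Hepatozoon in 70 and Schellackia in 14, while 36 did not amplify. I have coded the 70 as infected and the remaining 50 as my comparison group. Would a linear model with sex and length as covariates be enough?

Take the 14 Schellackia animals out of your comparison group until you have retested them for Hepatozoon. Your primers preferentially copy Schellackia when the two occur together, and the resulting sequence may show no hint of Hepatozoon. Since Hepatozoon is common in your population, many of these lizards could carry it. They make up over a quarter of your controls, enough to blur a real difference in speed.

Run a hemogregarine-specific PCR, such as HEMO, on the stored DNA. Move verified positives to the infected group, code negatives as not detected, and leave failed or untested samples as missing. Better still, run melt-curve qPCR on all 120, which can also reveal light infections among the 36 that did not amplify. Calibrate the peaks with your own controls and verify second peaks by sequencing.

Then fit speed against corrected Hepatozoon status, sex, length and Schellackia detection. Refit with any unresolved animals coded first as positive and then as negative, to see whether your conclusion changes. Evidence on how often this masking happens is sparse, so rely on your retests and avoid assuming a correction rate.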